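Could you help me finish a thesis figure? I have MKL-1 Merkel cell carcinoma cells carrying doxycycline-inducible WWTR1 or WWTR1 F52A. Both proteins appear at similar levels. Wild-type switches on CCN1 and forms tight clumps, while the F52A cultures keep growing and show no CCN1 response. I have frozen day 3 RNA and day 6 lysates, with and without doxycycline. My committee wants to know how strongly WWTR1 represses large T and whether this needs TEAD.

Add an inducible GFP line in the same vector before you settle on a number. Normal growth and flat CCN1 do not make F52A inactive. It can increase large T RNA and protein, so setting it to 100% could credit wild-type with more repression than it causes.

Start with your frozen samples, comparing each line with its own uninduced culture. This previews the directions, although it cannot separate out the effects of doxycycline and induction.

Then run all three lines together, with and without doxycycline, using your existing variance to choose the replicate number. Keep your harvest days and break up clumps enzymatically. Calculate log2(induced/uninduced) for each line, and subtract the GFP value from each WWTR1 value. Plot the two results separately, with confidence intervals and two-sided tests.

If wild-type falls below zero while F52A stays at or above it, you have support for TEAD-dependent repression, which may be indirect. Give your committee the wild-type estimate, probably near twofold for RNA. Report any F52A increase as its own finding. The evidence for that increase is narrow, so confirm it on replicate blots.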